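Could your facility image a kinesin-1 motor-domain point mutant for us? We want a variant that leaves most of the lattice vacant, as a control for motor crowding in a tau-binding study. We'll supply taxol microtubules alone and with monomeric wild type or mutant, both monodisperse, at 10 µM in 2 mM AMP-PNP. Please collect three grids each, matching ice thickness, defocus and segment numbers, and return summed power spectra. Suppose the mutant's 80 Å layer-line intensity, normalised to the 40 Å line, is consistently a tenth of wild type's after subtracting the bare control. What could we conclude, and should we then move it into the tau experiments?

Taxol holds the lattice together, and although it can influence protofilament number, all three samples share it. AMP-PNP locks wild-type heads onto tubulin in one rigid orientation, but it needn't do the same to your mutant. A mutation that impairs the nucleotide response or the docking interface could leave heads attached but mobile, perhaps held by tubulin's acidic tails. At 10 µM, even fairly weak attachment could cover much of the lattice.

That matters because the 80 Å line reports mass that repeats regularly with each tubulin dimer. Heads that wobble or sit at variable positions scatter diffusely, so a crowded lattice can give a weak line. Those heads could still obstruct tau, which also interacts with the tails. Monodispersity rules out aggregation as the explanation for a weak signal, but says nothing about order after binding.

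Then there is making the grid. Blotting exposes a thin film to a large air-water interface, which can take up free protein and let a rapidly dissociating mutant leave the lattice while wild type stays put. Matching ice, defocus and segment numbers removes imaging differences, but either disorder or loss during blotting could repeat faithfully across three grids.

Even with rigid heads and no losses, a tenth of the intensity wouldn't mean a tenth of the occupancy. For randomly distributed heads, intensity goes roughly as occupancy squared, suggesting about a third of wild-type coverage. That is only approximate, since tubulin and motor scattering interfere and the motor also contributes to your 40 Å reference.

So you could conclude that the mutant gives much less ordered decoration on the grid, with vacancy still unproven. Before moving it into the tau work, pellet microtubules with each motor at the concentrations, buffer and nucleotide you will use with tau, and quantify heads per dimer on a gel, subtracting what pellets without microtubules. If wild type is near saturation and the mutant leaves most sites empty, go ahead, with no need for imaging. If the mutant binds substantially, choose another variant.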